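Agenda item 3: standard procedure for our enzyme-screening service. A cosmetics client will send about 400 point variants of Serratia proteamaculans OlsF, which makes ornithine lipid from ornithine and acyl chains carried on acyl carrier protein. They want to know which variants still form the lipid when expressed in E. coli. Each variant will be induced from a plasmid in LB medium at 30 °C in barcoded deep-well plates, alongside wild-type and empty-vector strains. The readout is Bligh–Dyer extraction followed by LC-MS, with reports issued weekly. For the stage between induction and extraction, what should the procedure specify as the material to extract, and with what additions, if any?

We should start with where the product ends up. Ornithine lipid has two long acyl chains and a zwitterionic head, so it should sit in the cell membranes and come down with the cells. A little may leave in vesicles, but hardly enough to turn a producer into an apparent negative. Extracting whole culture would bring along LB salts and peptides, adding ion suppression for very little extra product.

Then we have the substrates. The acyl donors are on acyl carrier protein, which growing E. coli supplies continuously through fatty acid synthesis, including the 3-hydroxy chains needed for the first step. Added fatty acids would mostly become acyl-CoA, so they wouldn't help. Ornithine deserves more thought, because LB carries arginine, which turns down the pathway that makes it. But turning it down is unlikely to empty the pool, a yeast-extract medium can supply some itself, and LC-MS needs very little product. We are being asked whether lipid forms, so maximum yield isn't the goal, and the wild-type wells will show whether supply was adequate in each batch.

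Could the host or medium give us false positives? E. coli doesn't normally make ornithine lipid, and the empty-vector wells cover background from broth, inducer and plastic. Nor do we need phosphate starvation. That is a signal for switching on native expression, and our plasmid induction bypasses it.

As for the extraction, the lipid should partition into chloroform much as phosphatidylethanolamine does. The solvents disrupt the cells and stop the enzyme, so a separate lysis and incubation would add handling while moving us away from the client's question, which concerns what happens inside E. coli.

We will specify the cell pellet, harvested by centrifugation after induction, drained of medium and taken directly into Bligh–Dyer extraction, with no additions. The cells supply the substrates and retain the product. We can be confident this suits a screen for lipid formation, read against the wild-type and empty-vector strains already planned.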